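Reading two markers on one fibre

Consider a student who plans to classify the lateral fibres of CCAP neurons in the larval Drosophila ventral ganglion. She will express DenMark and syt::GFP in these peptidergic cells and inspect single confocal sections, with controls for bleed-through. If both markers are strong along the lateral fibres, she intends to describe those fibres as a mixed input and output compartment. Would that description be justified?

The first thing to ask of a polarity assignment is whether it rests on a signal being present or on one being missing. Trouble arises in CCAP neurons when scarce syt::GFP on a peptide-poor branch is taken to rule out transmission. Their midline arbors show little of the reporter and nevertheless form output synapses with small clear vesicles. Anyone proposing that such a branch only receives input needs to compare nsyb::GFP with syt::GFP and peptide staining, and then look for the synapses themselves.

The student's argument involves no missing signal. Strong DenMark points to input, strong syt::GFP points to output, and she excludes neither function. Moreover, she is describing the lateral fibres, where the markers agree with the ultrastructure: electron microscopy shows both incoming and outgoing synapses there. A second vesicle reporter would leave her conclusion unchanged.

Once her routine controls show that both signals belong to the same fibres, she should classify them as mixed input and output, as she intended.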